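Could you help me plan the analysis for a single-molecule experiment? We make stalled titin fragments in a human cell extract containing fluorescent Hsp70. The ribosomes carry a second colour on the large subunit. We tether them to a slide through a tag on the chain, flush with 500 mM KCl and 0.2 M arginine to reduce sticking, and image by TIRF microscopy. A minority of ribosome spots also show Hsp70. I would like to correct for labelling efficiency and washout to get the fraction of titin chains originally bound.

Hold off on the washout correction until you know what Hsp70 is attached to. Your flush can detach the 40S and leave a tethered, fluorescent 60S whose interface proteins may now resemble substrates. Hsp70 on one of those proteins gives the same overlapping spots as Hsp70 on titin, so scaling up could simply enlarge background.

1. Prepare a bulk sample on beads with matching buffers and timing, and analyse it by mass spectrometry. Express each iBAQ value relative to the average for large-subunit proteins. Titin should be about one. Low small-subunit values, accompanied by the free-60S binder eIF6, indicate an open interface.

2. Image a series of fragments, from an incomplete domain to a fully emerged, folded one, with identical flushing. Correct for labelling and compare the colocalised fractions. Binding to titin should generally respond to folding. An unchanging fraction implicates the ribosome or tether tag. Compare the trend with eIF6 in the bulk samples.

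3. Put most of your effort into locating Hsp70, since your images cannot resolve its position. Move the bulk material into arginine-free HEPES containing magnesium and 100 mM KCl. Treat it with 1 mM DSBU at 25 °C for an hour, and identify linked peptides using a database of titin, every ribosomal protein and the accompanying factors.

4. Place the links on a ribosome structure, distinguishing the tunnel exit from intersubunit sites such as eL24. On the Hsp70 side, contacts through the lid and substrate-binding domain suggest a substrate-like grip.

5. Look for titin links to an exit protein such as uL29. You need that positive control before giving weight to missing titin–Hsp70 links.

A changing fraction backed by direct titin contacts supports chain binding. A steady fraction with exclusively ribosomal contacts should be reported as likely background, with no extrapolation. Even then, titin may have been bound before the flush, and crosslinking can miss contacts. The proposed mechanism has little direct evidence behind it, so also image a gently rinsed channel for comparison.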